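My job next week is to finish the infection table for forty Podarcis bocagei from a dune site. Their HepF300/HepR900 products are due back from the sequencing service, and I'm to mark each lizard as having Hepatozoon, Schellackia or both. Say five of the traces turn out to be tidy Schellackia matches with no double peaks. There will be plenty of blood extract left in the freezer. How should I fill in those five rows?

I mustn't put "Schellackia only". Lizards that also carry Hepatozoon can give traces just that tidy, though with so few Podarcis cases known, I can't say how often. All five rows will read "eimeriorinid present, Hepatozoon undetermined".

Then I'll thaw those extracts for JM4_F/JM5_R melt-curve qPCR, adding a blank and a known Hepatozoon positive. My standard will mark the Hepatozoon peak at about 81°C. A rising amplification curve could just be Schellackia, so I'll go by the melt. Rows with that peak become "both", and rows without it become "Hepatozoon not detected", provided the controls behave.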